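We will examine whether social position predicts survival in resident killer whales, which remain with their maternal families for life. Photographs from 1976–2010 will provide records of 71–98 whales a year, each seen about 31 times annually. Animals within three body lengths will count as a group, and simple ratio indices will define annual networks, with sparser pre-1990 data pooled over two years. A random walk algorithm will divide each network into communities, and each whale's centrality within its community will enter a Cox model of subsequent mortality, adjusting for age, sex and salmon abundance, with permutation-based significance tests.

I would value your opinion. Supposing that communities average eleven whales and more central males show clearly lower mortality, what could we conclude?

One concern is that community boundaries could reflect which encounters happened to be photographed. To create the result, sampling would have to misplace many whales in a way related to their later survival. With about 31 sightings per animal annually, pooling of sparse years and lifelong family associations, the strong ties should be well estimated. Communities of eleven are also plausible as one or a few matrilines. Occasional misassignment would mostly weaken an association, so this is unlikely to explain a clear effect.

What centrality represents matters more. Within such communities, a central male may simply have a living mother and several close relatives, and maternal support can substantially improve male survival. Failing health could also make a male peripheral before he dies. Either could contribute appreciably, and permutation tests would remove neither. However, both concern why position predicts survival, and neither makes the prediction false. Adding maternal survival and community size to the model, and lagging centrality by a further year or two, would help assess them.

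The supported conclusion is that males more central within their local, largely family-based community have lower subsequent mortality, after allowing for age and salmon abundance. Better access to shared prey or foraging knowledge is a plausible explanation, which would gain support if the association strengthened in poor salmon years. The result would not by itself show that centrality causes survival or acts independently of family support, and claiming a male-specific effect would require a sex-by-centrality interaction.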